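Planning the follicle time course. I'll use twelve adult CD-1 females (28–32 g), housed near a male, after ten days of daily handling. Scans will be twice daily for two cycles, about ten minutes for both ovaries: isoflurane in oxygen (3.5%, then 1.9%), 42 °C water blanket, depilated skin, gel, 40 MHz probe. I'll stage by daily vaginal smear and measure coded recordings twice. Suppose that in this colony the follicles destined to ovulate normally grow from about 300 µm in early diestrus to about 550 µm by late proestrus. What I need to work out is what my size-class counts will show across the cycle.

Your scanned mice differ from the undisturbed colony in receiving repeated anaesthesia, so that is the first thing I would weigh. Anaesthesia or stress around the proestrous LH surge can delay ovulation, and that error would not cancel across stages, because it would selectively prolong the large-follicle peak. To destroy the pattern, though, it would have to block or delay ovulation in many cycles. Ten-minute isoflurane exposures with quick recovery, in warmed and habituated animals, are more likely to cause an occasional longer cycle. Your smears will reveal that, and you can keep the second scan clear of the hours around lights-off.

The other difference is between an ultrasound diameter and a whole-follicle diameter. The clearest boundary on the scan is the dark antrum, so if your 300 and 550 µm figures include the wall, your readings will run smaller. This also won't cancel fully, since the wall occupies more of a small follicle, and measuring twice won't reveal it. However, a 40 MHz probe resolves roughly 40 µm axially and 80 to 100 µm laterally, well below your 250 µm of growth. You may miss some of the smallest follicles and shift others down a class, but the progression should survive.

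I expect your counts to show a wave moving up through the size classes. Follicles around 300 to 400 µm should be most prominent in diestrus, then decline as the selected cohort passes through the intermediate sizes. The largest class, above roughly 450 µm, should peak in late proestrus at something like five to eight per ovary, then drop sharply with ovulation around early estrus. Small follicles will never disappear, because recruitment and atresia continue. Align the counts by smear stage or by that drop, and use one consistent caliper boundary, and you should see the pattern repeat in both cycles.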